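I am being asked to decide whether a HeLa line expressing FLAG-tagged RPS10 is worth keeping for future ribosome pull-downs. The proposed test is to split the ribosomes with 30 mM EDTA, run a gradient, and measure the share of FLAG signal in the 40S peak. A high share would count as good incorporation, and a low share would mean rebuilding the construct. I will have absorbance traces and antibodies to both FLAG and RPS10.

This test could make me discard a good line. Even ordinary RPS10 is undetectable in the 40S peak of HeLa lysate after that much EDTA, and appears near the top. FLAG signal up there would not distinguish protein that never assembled from protein released in my tube. Nor could I use the RPS10 antibody to find the subunits.

I need an untreated portion in magnesium buffer at ordinary salt, where RPS10 does run with ribosomes. I will fractionate it alongside the treated portion, confirm that EDTA removes the 80S and polysomes, and keep everything, including the top. From each fraction I will take RNA and protein. Absorbance and 18S and 28S rRNA will place the subunits separately in each gradient, since the treated ones sediment more slowly.

Then I will blot both full series with input, checking that the rRNA is intact and the tagged protein full length. I will base the decision to keep or rebuild on whether FLAG follows 18S through the 40S, 80S and polysomes of the untreated gradient.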